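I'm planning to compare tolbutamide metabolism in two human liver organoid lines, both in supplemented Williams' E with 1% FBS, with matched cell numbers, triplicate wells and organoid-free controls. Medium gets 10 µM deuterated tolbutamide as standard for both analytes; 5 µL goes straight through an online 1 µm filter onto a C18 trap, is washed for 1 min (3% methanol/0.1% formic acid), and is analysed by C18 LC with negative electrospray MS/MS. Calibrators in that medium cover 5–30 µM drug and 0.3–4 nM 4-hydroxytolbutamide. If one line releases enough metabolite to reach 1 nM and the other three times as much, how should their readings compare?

Serum protein, the filter and the trap wash could each remove some metabolite. However, 1% FBS provides little albumin, acid weakens binding, and 4-hydroxytolbutamide is neutral in the wash and should stay on C18 in 3% methanol. Calibrators undergo the same steps, so proportional losses cancel.

The deuterated standard coelutes with the parent drug, which can suppress its ionisation without affecting the earlier metabolite peak. This would distort the comparison if the lines left very different drug concentrations, but nanomolar turnover barely changes a micromolar pool. Holding the drug at its incubation concentration in the metabolite calibrators avoids any related curvature.

The drug itself could contribute background, since just 0.01% hydroxylated impurity in 10 µM is 1 nM. That would compress the ratio, but the organoid-free controls reveal it and allow subtraction. Any oxidation in the ion source appears at the parent's retention time, and the deuterated standard, added to collected medium, differs in mass from the metabolite.

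The readings should therefore be about 1 nM and 3 nM after blank correction, a threefold difference, with both inside the calibrated range.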